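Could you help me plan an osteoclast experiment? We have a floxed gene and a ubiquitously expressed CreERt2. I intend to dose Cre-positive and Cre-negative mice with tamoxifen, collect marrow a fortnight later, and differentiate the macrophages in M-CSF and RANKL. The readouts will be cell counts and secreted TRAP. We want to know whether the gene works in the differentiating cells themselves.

A difference between knockout and control marrow cultures need not reflect anything the gene does during differentiation. Body-wide deletion can raise osteoclast formation where deletion in cultured macrophages does not. How widely this applies across genes is unknown, so add a second arm for yours.

Most importantly, reserve mice of both genotypes that never get tamoxifen. Expand their marrow for three days, then replate for three, maintaining 30 ng/mL M-CSF at every stage. Treat half of each preparation with 300 nM 4-hydroxytamoxifen and half with vehicle for three days. Allow three days in fresh medium and verify gene loss.

For both arms, seed 2,000 cells per well in 96-well plates, with or without 50 ng/mL RANKL. Feed every third day and take your readouts at 10–14 days, judging each arm against its identically treated Cre-negative cells.

A phenotype in both arms supports an intrinsic role. If it is confined to the dosed mice, report no detectable role from macrophages onward, and test earlier progenitors with an early-acting, lineage-restricted Cre.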